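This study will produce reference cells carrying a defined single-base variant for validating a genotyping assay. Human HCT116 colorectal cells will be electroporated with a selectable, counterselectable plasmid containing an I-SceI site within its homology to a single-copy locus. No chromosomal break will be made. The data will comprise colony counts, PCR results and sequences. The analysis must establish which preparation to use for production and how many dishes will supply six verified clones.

The primary comparison will be between donor cleaved inside the cell and donor digested beforehand. We will not assume that prior digestion helps. In electroporated fibrosarcoma cells it can reduce stable integration about threefold and compromise targeting. That evidence is narrow, and linearization helps in many other systems, so a pilot will decide for HCT116.

1. The cut will lie about 1.2 kb from the variant, with homology on each side. Closer variants risk being lost during repair, while longer spacings are uncharacterized.

2. The intracellular arm will receive 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. Other arms will receive pre-cut donor or uncut donor without nuclease. Empty vector will bring them to the same total DNA, preventing confounding by DNA amount.

3. Each arm will be selected at several densities, initially allowing three times as many cells for pre-cut donor. About 500 cells per arm will be grown without selection to estimate plating efficiency.

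4. Integration frequency will be calculated as resistant colonies/(cells plated × plating efficiency). Raw counts would confuse survival with integration.

5. A clone will be scored as targeted only if both junction PCRs are positive and the unmodified product is absent. A single junction can arise when donor copies flanking DNA and integrates elsewhere. Retention will be the fraction of targeted clones whose sequence contains the variant. Because targeting may be around one in a thousand, finding none in a small sample will be treated as inconclusive.

6. Production will use the arm giving the most edited clones per viable cell. The dish requirement will be 6/(integration frequency × viable cells per dish × targeted fraction × retention), with a margin for uncertainty.

7. Targeted clones will contain a duplication, so they will undergo counterselection for backbone loss and repeat sequencing before release.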